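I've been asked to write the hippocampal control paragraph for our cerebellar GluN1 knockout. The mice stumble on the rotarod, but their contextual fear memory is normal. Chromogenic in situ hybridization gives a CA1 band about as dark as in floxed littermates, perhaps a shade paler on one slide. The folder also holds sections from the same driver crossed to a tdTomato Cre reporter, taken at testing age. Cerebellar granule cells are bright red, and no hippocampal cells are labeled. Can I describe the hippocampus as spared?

The reporter is blank throughout the hippocampus at the age we tested. Its label is permanent, so even a burst of Cre during development should have left red cells behind. It also needs only one recombination event, whereas losing GluN1 takes two, so it tends to overstate deletion.

I would distrust a nearly normal stain if Cre had been active there. Deletion happens cell by cell, the color reaction is nonlinear, and expressing neurons in a packed layer can probably conceal many negative neighbors while keeping behavior intact. In that case I would patch individual neurons and count those without NMDA currents.

Here nothing points to hippocampal recombination, so the stain has no mosaic to conceal. One slightly pale slide fits ordinary staining variation, and I have no reason to book the recording rig.

I'll write the usual paragraph: "The hippocampus was spared, with no detectable Cre reporter labeling and GluN1 mRNA signal comparable to that of floxed controls. Contextual fear memory was preserved." The reporter image can go beside the in situ panel.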